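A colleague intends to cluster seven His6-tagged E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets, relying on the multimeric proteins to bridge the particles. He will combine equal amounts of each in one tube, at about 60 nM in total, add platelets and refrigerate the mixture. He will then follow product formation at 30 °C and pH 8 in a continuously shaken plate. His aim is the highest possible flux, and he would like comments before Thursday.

The main change I recommend is to add the enzymes to the platelets one at a time, in the order in which they act. In this system, that gives higher flux than a premix, whereas the reverse sequence gives lower flux. The extra waiting cannot be the whole reason, since both sequences take equally long. The change costs about an hour.

I would revise the plan as follows.

1. Replace the equal amounts with ratios chosen by simulating the cascade, using kinetic constants measured on the particles. This can nearly double output.
2. Put buffer and all the platelets in the tube first, aiming for about 1.25 nM. Dividing particles into a fresh portion before each enzyme is a refinement for quantum dots.
3. Add the first enzyme of the pathway, mix gently and leave it for 10 minutes. Continue in the same way through the seventh.
4. Hold every preparation in the dark at 4 °C for the same period, at least 3 hours, and then add substrate and cofactors.
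5. Turn off continuous shaking, because vigorous agitation lowers flux. A 3-second mix before each once-a-minute reading will do.
6. Titrate the platelets around the starting value with the enzymes held constant. Too many platelets reduce flux, and the best amount may move if the enzyme concentration changes.

Labs differ in the results they get from ordered addition, so he should measure his own gain in the same run. That means three independent preparations each of the forward, reverse and premixed assemblies, with matched amounts and incubation, plus a control without particles. A portioned-particle set will show whether that refinement helps platelets too.

He should go ahead on Thursday with pathway order as his default, returning to the premix only if no ordered assembly beats it by more than the scatter between preparations.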